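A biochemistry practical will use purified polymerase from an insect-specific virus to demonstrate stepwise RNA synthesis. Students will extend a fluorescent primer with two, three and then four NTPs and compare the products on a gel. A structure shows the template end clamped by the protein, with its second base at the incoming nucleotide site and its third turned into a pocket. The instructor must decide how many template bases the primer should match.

Bands require seated primer. Suppose a primer pairing beyond base 2 competes with the NTP matching base 2. With each concentration divided by its dissociation constant, giving p and n, primer occupancy is p/(1 + p + n).

The buried third base adds no stability and impairs seating, so p is small. Without that NTP, n = 0 and weak extension survives. With it, large n drives occupancy towards zero, without requiring unprimed synthesis.

Therefore, end the primer opposite base 2. This competition is inferred, so confirm extension without that NTP, with it, and with all four.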